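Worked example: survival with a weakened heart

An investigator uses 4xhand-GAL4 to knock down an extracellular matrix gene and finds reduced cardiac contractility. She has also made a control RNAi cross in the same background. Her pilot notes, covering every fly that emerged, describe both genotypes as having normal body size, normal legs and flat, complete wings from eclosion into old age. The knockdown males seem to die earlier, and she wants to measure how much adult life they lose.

Run a standard lifespan assay on intact flies and compare the genotypes directly.

A hand-derived driver does call for one check before this decision. It is active in the wing hearts as well as the heart, and with some targets, notably Stim and Orai, it yields torn or blistered wings. Such flies probably become trapped in food, and their apparent lifespan deficit can more than double. In that circumstance, both wings must be removed from knockdowns and controls alike on the day of emergence. Here, the notes cover every fly and show that the wings form properly and stay whole. There is no wing damage to add deaths, and surgery has no evident benefit.

The assay proceeds as follows.

1. Gather newly emerged adults each day and date their ages from emergence. Counting from the day the cross was set would confuse slow development with adult survival.
2. Sort males from females, treating the two genotypes to the same anesthesia and handling. Continue to note their physical condition.
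3. Once they wake, place them at 25 °C in groups of ten or fewer.
4. Move them to new food at three-day intervals, recording deaths and any stuck flies. Censor escapees on the date they are lost.
5. Complete three or more independent cohorts with roughly 30 flies of each genotype. Use more if the pilot was highly variable.
6. Draw Kaplan–Meier curves and compute control median minus knockdown median for each cohort. Present the mean deficit with a confidence interval.

The result can be read in the ordinary way, as the lifespan cost of this knockdown. As with any driver, assigning that cost specifically to the heart is more secure when a second driver, such as tinC-GAL4, gives a compatible answer and when poorer contractility goes with shorter life.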